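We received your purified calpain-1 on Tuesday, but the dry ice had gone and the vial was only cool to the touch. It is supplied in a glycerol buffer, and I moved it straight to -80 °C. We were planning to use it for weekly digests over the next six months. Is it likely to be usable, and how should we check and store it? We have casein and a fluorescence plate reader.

It is probably usable, though it may have lost some activity. Glycerol helps protect it, and calpain-1 autolyses very little without calcium, particularly if the buffer contains EDTA or EGTA. Email the supplier now with the delivery details so that you can get a replacement if it tests poorly.

I would test and aliquot it in a single thaw:

1. Thaw it on ice, mix gently and make about 30 single-use aliquots in low-binding tubes, ideally at least 5 µL each. Keep it undiluted and calcium-free, snap-freeze, and store at -80 °C.

2. Prepare 50 mM Tris or HEPES at pH 7.5 with 100 mM NaCl and 2 to 5 mM fresh DTT, which keeps the active-site cysteine reduced.

3. If your casein is a quenched fluorescent type, use about 10 µg/mL in a black plate, with twofold enzyme dilutions from roughly 100 nM. Start with calcium at 1 to 2 mM above the chelator concentration, and read every 30 seconds for 20 minutes at 25 °C. Include no-enzyme and 10 mM EGTA controls. Use the initial slopes, since calpain inactivates itself during the reaction.

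4. If it is plain casein, digest 0.5 mg/mL with about 1:50 enzyme by weight, using the same calcium and controls. Stop samples in SDS buffer at 0, 5, 15 and 60 minutes, then look for loss of the casein bands by Coomassie.

Clear calcium-dependent digestion means you can go ahead and titrate it on your real substrate. You can only estimate how much activity was lost by matching the assay on the certificate or comparing with a fresh vial. If digestion is weak or absent despite fresh DTT, ask for a replacement.

For the weekly digests, add calcium last and discard leftover diluted enzyme. Run the casein test on one frozen aliquot as your baseline and repeat it monthly, so that you can adjust for any drift.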